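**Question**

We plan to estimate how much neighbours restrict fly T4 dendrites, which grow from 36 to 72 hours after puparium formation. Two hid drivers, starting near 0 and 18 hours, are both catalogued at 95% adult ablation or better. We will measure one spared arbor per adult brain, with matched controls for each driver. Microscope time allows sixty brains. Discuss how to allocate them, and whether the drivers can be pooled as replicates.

**Model answer**

Pseudoreplication is the usual concern, but each brain contributes only one arbor.

Pooling, however, treats two interventions as equal because they finish equal. Coverage can differ along the way, and members not yet reached dilute the effect while it is being produced. A reporter for activated fibroblasts in injured mouse hearts shows the danger: it marks nearly all of them late on but misses most early, probably through lag, which weakens early comparisons.

Here the catalogue supplies the late reading, while the dendrites respond to what surrounds them in the pupa. The later driver leaves more neighbouring material, which probably continues to restrain them. Pooling would then shrink the estimate and disguise a systematic difference as scatter. More replicates would not remove that bias.

Keep the drivers separate, because hid removal takes days. At 72 hours, expect about half the membrane signal with the later driver and about a seventh with the earlier. Spend 36 brains on a pilot with coexpressed membrane GFP: three per driver and three per matched control at each of 36, 54 and 72 hours. Normalise GFP to neuropil counterstain and calculate loss within each stage. Give the remaining 24 brains to the driver that clears most during growth while preserving the layers, split equally with its controls.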